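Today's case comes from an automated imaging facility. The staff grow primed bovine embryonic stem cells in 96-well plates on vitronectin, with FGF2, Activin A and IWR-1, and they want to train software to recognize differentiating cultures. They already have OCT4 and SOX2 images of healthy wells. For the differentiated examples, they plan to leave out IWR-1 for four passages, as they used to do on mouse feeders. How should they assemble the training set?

Labeling wells by treatment would probably teach the software that undifferentiated cells are differentiated. These cells need IWR-1 on feeders, but on vitronectin with FGF2 and Activin A they can hold OCT4 and SOX2 for at least four passages without it. The inhibitor seems to oppose WNT from the feeders, although that source is inferred.

So when you change the environment, ask again what the inhibitor does. Take two adapted lines and give each four treatments: 2.5 µM IWR-1, 3 µM of the WNT activator CHIR99021, both, and neither. Withdraw IWR-1 on feeders too, as your positive control. After four to five passages, compare growth and stain.

Which vitronectin wells should lose the markers? Only those given CHIR99021 alone. Once staining confirms the loss, use them as your examples. Don't label by flatness, since healthy cells form monolayers here.

Laboratories have had mixed results, so inspect your own wells that received neither compound. If their markers fade, keep IWR-1 and look for leftover feeders or WNT made by the cells themselves.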